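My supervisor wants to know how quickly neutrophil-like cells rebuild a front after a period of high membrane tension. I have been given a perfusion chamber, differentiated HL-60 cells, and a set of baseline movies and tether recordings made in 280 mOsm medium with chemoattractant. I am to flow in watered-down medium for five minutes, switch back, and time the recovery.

The natural first try is half medium and half water, with the clock starting at washout. But these cells can compensate at 140 mOsm, retaining their fronts and their original tether force. I could end up reporting instant recovery in cells that never lost anything.

So the pulse needs calibrating before I time anything. I'll make reservoirs with one, two and three parts water per part medium, giving 140, about 93, and 70 mOsm, all with equal chemoattractant. Surviving fronts will warn me that a dose is probably still buffered. The deciding measurement will be tether force in the same cell before the pulse and at five minutes. I'll take the smallest dilution that dependably raises it, and confirm that fronts actually collapse there.

I anticipate that 70 mOsm will work, but the threshold hasn't been pinned down and not every lab sees the same behavior, so my chamber needs its own test. Severe dilution could also affect recovery by itself, so I'll cross-check with substrate stretch before attributing the delay to tension.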